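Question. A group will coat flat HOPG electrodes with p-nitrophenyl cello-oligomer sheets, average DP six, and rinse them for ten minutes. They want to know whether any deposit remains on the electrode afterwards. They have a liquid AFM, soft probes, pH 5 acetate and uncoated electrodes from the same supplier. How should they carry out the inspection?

Model answer. A molecular assembly will be viewed on a surface that may influence its form, probably through restructuring or selective binding. On graphite, these oligomers appear as soft, rounded features with unreliable outlines. Anyone measuring sheet shape should dry and rehydrate them on mica, where they are rigid and only slightly taller.

The same rounding may well occur here, but the question is only whether something remains on this electrode. A disc counts as a deposit just as a sheet does, and either stands a few nanometres above a flat terrace. Mica would say nothing about retention on graphite.

They should image the rinsed HOPG directly in buffer, tapping lightly over several fields, and compare it with an uncoated electrode rinsed alike. Raised features found only on the coated electrode show that material remains.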